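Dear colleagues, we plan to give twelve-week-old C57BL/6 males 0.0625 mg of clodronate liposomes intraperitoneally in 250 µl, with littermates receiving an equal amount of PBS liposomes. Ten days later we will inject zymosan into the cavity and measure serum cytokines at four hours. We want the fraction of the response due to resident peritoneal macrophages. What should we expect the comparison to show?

Thanks for the outline. Most people would ask about the lipid carrier, but your PBS liposomes cover that. Our concern is that you will calculate one source's share by subtraction, using a reagent that reaches other sources. Their changes then land in your target's account. Honey researchers face this when catalase, added to remove peroxide, also blunts antibacterial methylglyoxal and makes peroxide seem more important than it is.

Your other sources are liver and omental macrophages. If they respond less after treatment, you will overestimate the cavity's fraction, and if more, you will underestimate it. We cannot predict which.

Do expect cavity residents to vanish without overt neutrophilia, and most Kupffer cells to go within 24 hours too. Partial omental loss is likely, though less firmly shown. By your challenge, the liver will be refilling with TIM4-negative cells, so a normal count would not mean it was spared. Send us lavage, liver and omentum from 24 hours and day ten for totals and TIM4-positive fractions. Also return 100,000–200,000 congenic cavity macrophages to some depleted mice on day eight. Without that rescue test, describe the result as an effect of depletion in several tissues.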